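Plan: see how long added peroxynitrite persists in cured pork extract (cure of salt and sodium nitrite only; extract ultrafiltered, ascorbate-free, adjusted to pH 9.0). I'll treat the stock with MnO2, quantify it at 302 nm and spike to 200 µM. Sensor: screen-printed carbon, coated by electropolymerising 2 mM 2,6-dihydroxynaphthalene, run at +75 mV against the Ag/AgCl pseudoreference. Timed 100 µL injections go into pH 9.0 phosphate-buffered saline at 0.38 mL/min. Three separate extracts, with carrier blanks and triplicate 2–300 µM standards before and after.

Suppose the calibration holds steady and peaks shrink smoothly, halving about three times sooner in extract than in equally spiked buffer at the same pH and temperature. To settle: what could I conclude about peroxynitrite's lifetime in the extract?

Let's first ask what else could give current. We have nitrite from the cure and probably from the stock, but oxidising it on carbon takes roughly +0.7 V or more. At +75 mV we are far below that, even allowing for chloride shifting the pseudoreference. Nitrite is also stable at pH 9, so any response would form a persistent floor, which would not make peaks halve sooner. Ascorbate is absent, and MnO2 removes residual peroxide.

Could the extract foul the electrode and mimic decay? We would need a large, progressive loss of sensitivity, and the steady standards before and after argue against that. A constant matrix suppression would scale every peak equally and leave the halving time unchanged.

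So we can conclude that added peroxynitrite has about one third the half-life in this extract that it has in matched buffer. If both decays are approximately first order, the observed rate constant is about tripled, with the extract adding a loss rate about twice the buffer's own. Thiols, dissolved carbon dioxide and other small solutes are candidates, although we haven't identified which matter. The result applies to a 200 µM spike in ultrafiltered extract at pH 9.0; in mildly acidic meat, we would expect a much shorter lifetime.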